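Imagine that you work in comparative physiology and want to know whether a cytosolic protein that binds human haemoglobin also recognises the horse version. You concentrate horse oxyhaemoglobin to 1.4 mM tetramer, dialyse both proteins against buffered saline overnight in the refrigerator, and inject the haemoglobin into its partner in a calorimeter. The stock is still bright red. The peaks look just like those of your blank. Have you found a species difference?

Repeat the dialysis with fresh proteins and fresh 1 mM β-mercaptoethanol before you answer. Then titrate again and subtract a run of haemoglobin into that same dialysate.

Why should this matter? Oxyhaemoglobin slowly autoxidises, releasing superoxide that goes on to form peroxide. At millimolar concentration, one unprotected night can be enough to lose binding, even at 4 °C, probably because those oxidants attack residues at the interface. You could mistake a storage artefact for evolution. The red colour is no reassurance, since it tells you only about the haem. Nor can you count on reversing the damage by adding reductant the next morning.

You can also avoid the long wait altogether. Gel-filter fresh proteins into one buffer and immediately inject 600–800 μM partner into 20–40 μM haemoglobin, with a partner-only blank.

The evidence here is narrow and the mechanism is inferred, so test your old and protected stocks with something known to bind horse haemoglobin. If sound material still gives nothing with your partner, change the temperature and try a pull-down before claiming specificity.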